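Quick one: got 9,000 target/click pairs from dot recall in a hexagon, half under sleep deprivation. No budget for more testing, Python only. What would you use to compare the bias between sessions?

I'd estimate one bias strength per person per session, then compare sessions with a paired t-test and confidence interval, assuming the same people did both. Your precision depends mostly on how many people supplied those 9,000 trials.

First plot the mean error vectors (click minus target) for each session to see where responses are pulled. Centre the coordinates and, if the pattern looks symmetric, fold the data into one 60° wedge. Locate the attractors using both sessions pooled, then hold them fixed. Don't assume one per corner, as the pull can spread along edges too and single clicks may not resolve it all. For each person and session, regress error on the vector from target to nearest attractor, stacking x and y with separate intercepts. The slope is the fraction of the distance pulled, and statsmodels will handle it. It depends on the attractors you chose, so check that the session difference holds with a larger set.

Compare residual scatter and lapse rate separately, because sleep loss can raise absolute error without changing bias. Wild clicks can also masquerade as attraction to the centre, so check that the result survives robust regression (RLM).

If there are no clear attractors, or they look elongated or seem to move, smooth each session's errors into a vector field and take the summed squared difference between fields. Test that against 5,000 permutations, swapping whole session labels within people. With few trials per person, use a hierarchical version of the regression in Bambi. If the sessions involved different people, use Welch's test and permute participants instead.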